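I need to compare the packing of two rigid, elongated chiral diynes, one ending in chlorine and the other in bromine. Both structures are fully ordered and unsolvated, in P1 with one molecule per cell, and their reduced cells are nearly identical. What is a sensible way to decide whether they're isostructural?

Disordered end groups often complicate such comparisons, but you have none.

With long molecules, I'd also ask whether partial agreement could pose as total agreement. XPac can match just alternate molecules, and Mercury's 15 can cover just a double layer, which is why one normally demands an all-inclusive construct and 20 to 30 overlaid.

Both failures need something that can differ while the matched part stays fixed. In your crystals, every molecule is a lattice translation of every other, and the lattices agree. There is no second orientation to skip, and the cell fixes the stacking.

All that remains is whether the molecules sit alike in their cells. Run XPac on corresponding core atoms and an ordinary Mercury overlay, allowing molecular differences. If both match, report isostructurality with the index, count and RMSD.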